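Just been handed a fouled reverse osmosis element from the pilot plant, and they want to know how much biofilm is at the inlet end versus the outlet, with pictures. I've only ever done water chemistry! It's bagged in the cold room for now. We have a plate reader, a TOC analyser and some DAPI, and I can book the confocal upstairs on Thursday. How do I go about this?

Use ATP and TOC per square centimetre for amounts, and DAPI for pictures. Open the element today if possible, since ATP changes during storage. Mark the flow direction, cut off the casing, unroll it and photograph the leaves and spacer.

Cut five 5 × 5 cm pieces from each end. Scrape each into 20 mL of sterile phosphate-buffered saline and vortex well. Measure TOC, including a buffer blank, and ATP with a kit such as BacTiter-Glo and standards. TOC includes nonliving foulant, so if your reader lacks luminescence, add DAPI cell counts.

Fix separate, unscraped 1 cm squares in 4% formaldehyde for an hour, rinse and refrigerate in buffer. On Thursday, stain with 1 µg/mL DAPI for 15 minutes and image five fields each. Bring an unstained piece, because the membrane itself fluoresces.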